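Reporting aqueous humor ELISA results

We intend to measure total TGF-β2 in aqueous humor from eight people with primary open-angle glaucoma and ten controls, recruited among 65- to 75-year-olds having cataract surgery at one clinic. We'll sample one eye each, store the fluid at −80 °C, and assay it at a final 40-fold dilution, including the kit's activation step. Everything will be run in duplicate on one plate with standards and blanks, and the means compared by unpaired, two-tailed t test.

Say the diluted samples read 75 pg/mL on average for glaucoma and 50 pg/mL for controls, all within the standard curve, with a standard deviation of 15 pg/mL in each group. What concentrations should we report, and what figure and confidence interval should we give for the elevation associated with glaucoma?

The readings come from diluted samples, so both means and standard deviations must be multiplied by 40. That factor already includes activation and needs no further correction. Age can also influence aqueous proteins, but everyone here is 65 to 75, so the group means probably differ by a few years at most, far too little to plausibly explain a 50% elevation.

Report total TGF-β2 as **3.0 ± 0.6 ng/mL in glaucoma** (mean ± SD, n = 8) and **2.0 ± 0.6 ng/mL in controls** (n = 10).

The difference is 1.0 ng/mL, with a standard error of 0.6 × √(1/8 + 1/10) = 0.285 ng/mL. With 16 degrees of freedom, the critical t value is 2.12, giving a margin of 0.60 ng/mL.

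The elevation associated with glaucoma is therefore **1.0 ng/mL (95% confidence interval 0.4 to 1.6 ng/mL)**, with t = 3.51 and a two-tailed p of about 0.003. The glaucoma mean is 1.5 times the control mean.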